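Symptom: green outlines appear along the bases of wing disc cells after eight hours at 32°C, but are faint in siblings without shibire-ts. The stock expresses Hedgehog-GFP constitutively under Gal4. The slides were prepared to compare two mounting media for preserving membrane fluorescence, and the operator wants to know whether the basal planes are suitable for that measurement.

Use the basal planes. They are a poor choice when Hedgehog is induced together with the endocytosis block, because new protein then forms apically biased puncta without basal buildup. This stock expresses constitutively, so the outlines are expected, and the protein's age has no bearing on a comparison of mounting media. Mount the discs in the same orientation, image at matched depth with fixed settings, and subtract background. Compare mean membrane intensity between media, treating each disc as one replicate.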